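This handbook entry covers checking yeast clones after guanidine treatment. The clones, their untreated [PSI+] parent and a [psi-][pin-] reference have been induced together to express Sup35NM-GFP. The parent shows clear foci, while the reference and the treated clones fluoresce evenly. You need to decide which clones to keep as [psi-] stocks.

Most people would read the evenly fluorescent clones as [psi-], and here that is right.

1. Check the tag. Sup35NM-mCherry often looks diffuse despite [PSI+], probably because its soluble cleavage products still glow. These cells express the GFP fusion, so that concern does not apply.
2. Check the parent. Its foci show that this construct and induction reveal existing aggregates, which makes their absence meaningful.
3. Score clones matching the negative reference as [psi-], and continue with routine confirmation and freezing. There is no reason to change reporters.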